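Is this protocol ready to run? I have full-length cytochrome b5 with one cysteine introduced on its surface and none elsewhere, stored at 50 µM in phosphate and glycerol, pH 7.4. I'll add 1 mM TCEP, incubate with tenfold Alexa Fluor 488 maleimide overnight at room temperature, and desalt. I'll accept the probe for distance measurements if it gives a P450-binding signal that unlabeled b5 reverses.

Best answer: Competing native cysteines are what most readers would ask about, and you have none.

However, you have a long reactive step followed by a test that cannot tell where it acted. Reagents also modify their second-choice groups, and the resulting molecules may behave much like the right one. In crystallography, a linker can occupy the binding groove meant for a phosphorylated peptide, probably because the kinase modifies the linker too.

Your second-choice groups are amines. Your excess TCEP can consume much of the maleimide, but whatever survives can label b5's lysines overnight, and that material can pass your competition test. You would then calculate distances from a position that carries only some of the dye, or hardly any.

So revise it first. One thing you couldn't guess is that b5 cysteine variants can form TCEP-resistant disulfide dimers, although TCEP doesn't fail generally. Run reduced and untreated aliquots on a nonreducing gel, starting with 10 mM DTT for 30 minutes. When the dimer is gone, remove the DTT thoroughly and label straight away, using fivefold dye for two hours. Make your acceptance test a peptide map showing dye only on the cysteine.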